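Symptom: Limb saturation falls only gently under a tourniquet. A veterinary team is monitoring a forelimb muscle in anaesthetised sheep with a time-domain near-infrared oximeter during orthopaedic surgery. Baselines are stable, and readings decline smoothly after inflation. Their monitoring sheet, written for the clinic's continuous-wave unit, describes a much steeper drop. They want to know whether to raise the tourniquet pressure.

A saturation reading arises when an algorithm interprets light that has passed through skin, fat and muscle. Different instruments sample and interpret that mixture differently, so identical ischaemia can produce very different slopes. A time-domain trace may be much shallower despite its potential to sense deeper.

1. Check for distal arterial flow with Doppler. If flow persists, correct the tourniquet. If it is absent, the slope alone does not justify more pressure.

2. Replace the sheet's rate with one measured on this instrument. Fix the muscle and probe spacing, record fat thickness, and fit the first minute of several confirmed occlusions. An oxygen consumption calculation is no substitute.

3. Predict later readings as baseline minus rate times minutes, for as long as the decline stays linear.

4. Keep the two units' records separate until a plot of paired differences against means shows agreement throughout occlusion and recovery.

On human forearm, devices can differ more than twofold. That ratio is not established for sheep, so collect your own reference values.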